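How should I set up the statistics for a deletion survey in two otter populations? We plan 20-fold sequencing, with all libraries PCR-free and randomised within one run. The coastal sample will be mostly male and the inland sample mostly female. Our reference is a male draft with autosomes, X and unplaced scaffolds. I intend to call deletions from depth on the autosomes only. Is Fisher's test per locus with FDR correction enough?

Batch effects are the first thing people fear with depth calls, but your uniform, randomised libraries take care of that.

Look instead at the assumption that everything called an autosome is shared by both sexes. The reference otter's Y went through the sequencer and received no chromosome of its own, and orphaned sequence can be spliced into unrelated scaffolds. Such a block could look like a homozygous deletion in every female. Because sex tracks population in your sample, you would get a convincing inland deletion, which FDR correction would do nothing to remove.

Male assemblies without a named Y can hide megabases of it in autosomes as well as in X. Nobody can say from the description whether yours does, so settle that before testing. Normalise each otter to its autosomal depth and compare females with males in local windows, within each population where possible, without dropping uncovered sites. Take female:male ratios under about 0.3 as candidate Y. Coverage should be present in every male and much lower in every female, whichever population they come from. Confirm by male-specific PCR, with Sry as a positive control, and mask those blocks. Then run your tests, and inspect each remaining hit by sex, since real Y can slip past the cutoff.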